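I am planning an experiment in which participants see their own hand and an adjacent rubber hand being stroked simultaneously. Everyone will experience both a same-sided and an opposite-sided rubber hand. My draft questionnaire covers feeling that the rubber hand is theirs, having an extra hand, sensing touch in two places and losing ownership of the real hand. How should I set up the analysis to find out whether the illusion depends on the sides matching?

Commit now to testing the effect of side on ownership items alone, and score your four topics separately. An opposite-sided hand tends to lose ownership, yet with the real hand on view it can produce nearly as much double touch as a matching one. A questionnaire total mixes these responses and could cost you about half your power.

Word the primary item without reference to side, as in "The rubber hand felt like part of my body." Counterbalance the order, then compare the two conditions with a paired t-test. Expect a moderate effect, for which a few dozen people is a reasonable starting point, and refine that with a pilot. If you add skin conductance responses to a threat to the rubber hand as an independent check, allow for roughly fifty.

Register touch in two places as secondary, predicting little or no change. That prediction is not firmly established, so set equivalence bounds in advance and test it. Should touch remain strong while ownership declines, your control has still worked. Finally, use the disownership ratings to confirm that people continued to own their real hand.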